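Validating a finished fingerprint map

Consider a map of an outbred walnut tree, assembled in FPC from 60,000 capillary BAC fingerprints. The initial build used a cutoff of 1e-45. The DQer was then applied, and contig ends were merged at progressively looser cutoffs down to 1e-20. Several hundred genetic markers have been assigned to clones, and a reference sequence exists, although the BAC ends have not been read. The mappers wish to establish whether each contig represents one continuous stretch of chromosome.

Most people begin with the last merges, reasoning that these have the weakest support and that the DQer has dealt with questionable (Q) clones. However, the DQer merely reassembles contigs at stricter cutoffs. Unrelated regions that share many bands, possibly through repeats or duplications, can join in the initial build and stay joined. Their clones fit the consensus poorly, so a high remaining share of Q clones warns of chimerism.

1. Calculate Q clones divided by total clones for each final contig. Rank the contigs and begin with those above roughly 20%, or twice the map average. Discount tiny contigs with one Q clone.

2. Add contigs with markers from different linkage groups, taking Q-rich ones first. Include some late merges and a random low-Q sample.

3. Sequence BAC ends along each candidate, mask repeats and align to the reference. Accept clones whose ends map unambiguously, in consistent orientation, within about twice the mean insert length. Without a reference, test mapped single-copy markers on several clones from each part.

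4. Declare a chimera when at least two clones anchor to one chromosome and at least two to another. Look also for distant clusters within a chromosome. Allelic clones align to the same interval and do not count.

5. Where just one clone disagrees, remove it or correct its marker assignment, and keep the contig. Such clones can make markers greatly overstate chimerism.

6. Rebuild confirmed chimeras more strictly, but expect many to hold even at 1e-60. Split those manually according to the anchors, and verify that each piece maps to one region.

The Q fraction sets the order of inspection and never justifies a split by itself. Its threshold rests on little evidence, experience differs among laboratories, and it may not suit agarose fingerprints. Compare confirmation rates in the high-Q and random samples, then adjust the threshold or widen the search. Where end sequences and a reference already exist, screen every contig computationally.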